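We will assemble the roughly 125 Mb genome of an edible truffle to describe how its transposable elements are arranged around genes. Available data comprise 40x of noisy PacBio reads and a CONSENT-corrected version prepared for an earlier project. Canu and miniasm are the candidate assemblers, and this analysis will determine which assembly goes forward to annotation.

Canu will start from raw reads, because letting CONSENT replace its correction risks a tenfold or greater loss of contiguity and about a third of assembly length, regardless of miniasm's success with those reads. As prior correction may also fragment miniasm assemblies, we will run miniasm on both read sets and polish each result.

These risks are not established for fungi, so selection will rest on measured contiguity, base accuracy, total length and length in contigs exceeding 50 kb. Small or simulated benchmarks will be excluded because they can obscure failures and invert rankings.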